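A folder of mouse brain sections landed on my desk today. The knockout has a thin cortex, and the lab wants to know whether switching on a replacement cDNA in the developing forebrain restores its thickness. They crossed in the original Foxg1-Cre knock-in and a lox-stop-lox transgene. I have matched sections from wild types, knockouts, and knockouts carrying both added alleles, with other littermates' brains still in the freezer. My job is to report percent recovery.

Before I measure anything, what else differs between these mice? This Cre replaces one copy of Foxg1, which the forebrain needs for growth. I should treat it as a second mutation. If it thins the knockout cortex further, a useful transgene might only bring thickness back to that of an ordinary knockout, and I would wrongly report no recovery.

The most important brains are therefore in the freezer: knockouts with one Foxg1-Cre allele and no cDNA transgene. I'll section those at the same age and level, or ask for them to be bred. Calling their mean D, the mean with both added alleles R, and the wild-type mean W, I'll report R − D with a confidence interval. Percent recovery is 100 × (R − D)/(W − D).

I don't know how much Cre changes this particular knockout, but comparing D with the ordinary knockouts will tell me. I'll also word any partial recovery carefully, since it could reflect correction of the damage added by the Cre allele while the original defect remains.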